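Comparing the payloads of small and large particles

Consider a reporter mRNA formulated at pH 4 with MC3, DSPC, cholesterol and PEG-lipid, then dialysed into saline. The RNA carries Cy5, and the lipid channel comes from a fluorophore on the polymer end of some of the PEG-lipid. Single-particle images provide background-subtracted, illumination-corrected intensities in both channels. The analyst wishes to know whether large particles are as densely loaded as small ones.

The choice of lipid label decides the calculation. Premixed Rhod-DOPE would need special treatment, because in such particles it scales with volume, probably after being captured alongside the RNA by positively charged MC3. Cargo divided by that signal is nearly independent of size. In the present sample the fluorophore is on the PEG-lipid, whose hydrophilic chain favours the particle's exterior. It reports area, and the conventional treatment applies.

Call the lipid intensity L and the cargo intensity C. Count particles without RNA as a separate class. For the rest, take relative radius as √L, relative volume as L^1.5, and relative loading density as C/L^1.5. Compare this density across size classes, remembering that noise in L can itself create a slight downward trend.

Under uniform loading, a plot of log L against log C has a slope of about 2/3, and the simple quotient C/L doubles whenever the radius doubles. That rise is ordinary geometry. Only a clearly steeper rise suggests that larger particles pack their RNA more densely.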